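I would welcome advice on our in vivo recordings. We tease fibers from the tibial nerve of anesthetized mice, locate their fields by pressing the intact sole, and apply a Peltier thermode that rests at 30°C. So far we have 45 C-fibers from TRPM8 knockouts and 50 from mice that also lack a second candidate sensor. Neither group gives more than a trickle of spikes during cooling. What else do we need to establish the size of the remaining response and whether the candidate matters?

Your rig differs from an organ bath, but you still choose units by pressure and only afterward ask about cold. The approximate upper limit for a class never seen in n units is 3/n, or 6–7% for you. A small population of intense cold responders could thus escape both samples, even if pressure excites it. You would underestimate the remaining response and might see no effect of a deletion that removes that population.

Give every genotype, wild types included, an independent ice search.

1. Keep the sole at 33–35°C, measured at the surface, and arrange quick rewarming between passes. Normal core temperature does not guarantee a warm paw, and resting at 30°C may conceal the fibers you want.
2. Divide filaments until each carries C-fiber activity and one to five mechanical fields. Adjust the gain on these until small spikes are clear.
3. Sweep a 1 cm³ ice cube slowly just clear of the skin, avoiding contact and drips. Mark places where rapid firing begins promptly and subsides on withdrawal. Check in wild types first that this cools intact skin enough.
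4. Verify a single unit, center the thermode on its spot and rewarm. Then ramp to about 7°C over 60 seconds.
5. Apply von Frey hairs, since you may have either a nociceptor or a pure thermoreceptor.
6. Record all filaments, whether negative, single-unit or multi-unit, aiming for 100 or more per knockout. Divide positives by the total for incidence.

Continue cooling every pressure-found unit, now from the same warm start, and calculate responder percentages from that series alone. Compare spike totals, peak rates, thresholds and the proportion of spikes fired as the temperature levels off. Display each search separately before any pooling, as ice enriches for strong responses.

A class that is missing after comparable screening suggests depletion, but you will have few fibers to go on. Test a blocker of the candidate on that class in mice that retain it.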